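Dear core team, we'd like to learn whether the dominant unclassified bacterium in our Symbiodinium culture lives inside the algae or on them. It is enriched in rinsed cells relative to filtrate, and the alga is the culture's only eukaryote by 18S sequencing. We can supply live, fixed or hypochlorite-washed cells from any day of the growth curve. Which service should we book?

A hidden protist host would normally be our first question, but your 18S profile addresses it. The important choice is between seeing a location and inferring it from what survives a stripping step. Stripping can give the wrong address when it also harms sheltered material, or when the target spends part of its life on each side of the barrier.

Sequencing your bleached cells would be that kind of inference, and could make an internal symbiont look external. Such a symbiont can go from around a third of reads after rinsing to under 5% after bleaching, perhaps through damage to its DNA inside the host, perhaps because it has a numerous extracellular form. Surface bacteria decline too, so a drop would leave your question open.

Please book confocal imaging and send fixed cells from early, middle and late growth. We'll use fluorescence in situ hybridization with a probe specific to your bacterium, alongside an antisense control, and check each signal against the wall in orthogonal views. Allow time for many cells, as even a dominant taxon may occupy a minority, at one or two bacteria each. Meanwhile, describe it as closely associated, with location unresolved.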